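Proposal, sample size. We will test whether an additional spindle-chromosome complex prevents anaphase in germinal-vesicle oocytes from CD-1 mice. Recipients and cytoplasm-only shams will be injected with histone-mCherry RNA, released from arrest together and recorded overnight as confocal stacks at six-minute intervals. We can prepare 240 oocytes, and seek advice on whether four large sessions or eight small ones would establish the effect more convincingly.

Review. Either schedule exposes every cell to the recording procedure. When a treatment lowers tolerance of a measurement, the resulting harm is counted as a treatment effect, and it returns in every replicate. Yeast offers an example: a dose of the DNA label EdU that normal cells tolerate can, for unknown reasons, stall replication in a chromatin assembly mutant that otherwise copies its DNA roughly on time.

The recipients could be in that mutant's position, with overnight imaging as the label. Limited evidence suggests that their failure depends on being filmed, so either schedule could give a small P value for an arrest that never occurs in the incubator.

Identically recorded shams cannot exclude this, so allocate the oocytes to four groups of 60: transfer and sham, each with and without imaging. Choose sessions large enough to include all four, and match injection, fusion, medium and timing. Score polar body extrusion at one time, backed by chromosome spreads, and treat poor maturation of filmed shams as an added warning. Calculate the sham-minus-transfer deficit under each condition. The difference between deficits estimates the imaging-dependent part, with a standard error of roughly the square root of the summed p(1−p)/n, where p is each group's proportion dividing and n its size. Check that sessions agree, and rest the claim on the unimaged deficit.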